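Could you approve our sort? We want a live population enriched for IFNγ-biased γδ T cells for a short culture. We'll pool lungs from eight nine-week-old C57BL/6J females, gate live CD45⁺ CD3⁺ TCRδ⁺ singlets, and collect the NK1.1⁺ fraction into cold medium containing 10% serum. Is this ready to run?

Most people would ask about NK cells, which also carry NK1.1, but your CD3 and TCRδ gates exclude them.

I paused longer over letting one surface protein stand for a function. Away from the animals in which such a shortcut was established, other cells may carry the protein and fill the tube. That happens with NK1.1 in FVB/n mice, where it is higher on CD27⁻, IL-17-biased cells, notably lung Vγ6⁺ cells. In that strain you would collect CD27⁺ cells and ignore NK1.1.

Your mice, though, are C57BL/6J, the very background in which NK1.1 favours the CD27⁺, IFNγ-biased subset. You are asking for enrichment, and in these animals the marker provides it. Go ahead and collect the NK1.1⁺ fraction as written.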